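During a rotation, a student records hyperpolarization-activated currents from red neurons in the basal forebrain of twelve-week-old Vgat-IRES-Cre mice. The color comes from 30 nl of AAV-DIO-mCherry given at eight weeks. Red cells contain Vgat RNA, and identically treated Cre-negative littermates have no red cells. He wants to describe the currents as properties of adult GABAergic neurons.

**When can Vgat-driven fluorescence mislead?** It can mislead in reporter crosses, which preserve developmental Cre activity and may label most cholinergic neurons here. ChAT crosses, by contrast, usually rival virus in specificity.

**Does that concern apply to him?** No. His reporter arrived in adulthood, four weeks before recording, so it cannot reflect earlier Cre activity. He should report the currents as planned.

**What should someone repeating this verify?** Labs get differing results, so they should confirm Vgat RNA in labeled cells or, for cholinergic drivers, ChAT staining in at least 95%.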